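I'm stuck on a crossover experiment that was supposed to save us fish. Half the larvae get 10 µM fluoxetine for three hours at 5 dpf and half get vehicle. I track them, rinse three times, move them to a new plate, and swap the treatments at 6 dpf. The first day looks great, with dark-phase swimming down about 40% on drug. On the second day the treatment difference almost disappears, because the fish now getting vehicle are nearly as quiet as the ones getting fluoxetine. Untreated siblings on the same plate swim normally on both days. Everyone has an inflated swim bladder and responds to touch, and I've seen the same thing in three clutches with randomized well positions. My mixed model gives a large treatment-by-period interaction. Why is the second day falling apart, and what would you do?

This is almost certainly fluoxetine carryover. Your second-day vehicle fish are the ones that had the drug yesterday, and fluoxetine accumulates in tissue and clears slowly, as does its active metabolite norfluoxetine. Rinsing removes little of that internal store, so on day two you're effectively comparing two treated groups, which produces your interaction. Lasting adaptation of serotonin signalling could also contribute, but either breaks a crossover. Your normal siblings and health checks argue against age, the plate or general toxicity.

I'd switch to parallel groups. A longer washout is unlikely to rescue the design, because the effect can last for days while the larvae keep developing. To save fish, track every larva before dosing at 5 dpf, randomize within clutch, treat for three hours and track again. Using baseline activity as a covariate recovers some of the power you wanted from the crossover, and concurrent vehicle controls cover time of day and habituation. Around 24 larvae per group in each of three clutches is a reasonable start, though your day-one variance may justify fewer.

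You may not need new fish for the main result, because day one is already a valid parallel experiment replicated three times. Analyse it alone with clutch as a blocking factor, explain the change of analysis, and report day two as evidence of persistence. Don't try to correct it with a carryover term, since in a two-period crossover, carryover is confounded with sequence and the treatment-by-period interaction.

For a quick confirmation, give fluoxetine or vehicle at 5 dpf, rinse identically, and track both groups in vehicle at 6 dpf. Only the previously drugged fish should be quiet. If both are, look at the solvent and transfers, assuming your untreated siblings skipped those. Distinguishing retained drug from adaptation would take LC-MS on pooled larvae, which is only worthwhile if persistence itself interests you. If you need every fish to receive both treatments, always give vehicle first and keep a vehicle-only group alongside.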